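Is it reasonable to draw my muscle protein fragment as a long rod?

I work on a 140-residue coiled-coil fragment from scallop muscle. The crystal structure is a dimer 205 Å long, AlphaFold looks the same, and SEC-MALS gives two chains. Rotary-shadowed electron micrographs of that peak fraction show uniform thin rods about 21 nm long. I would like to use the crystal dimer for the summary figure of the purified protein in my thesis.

Compare the observed particle length with that of a continuous helix: 140 × 1.5 Å is 210 Å, just what your micrographs show.

Agreement among a crystal, AlphaFold and a mass can deceive when nobody has measured shape outside the lattice, since chains bent into hairpins also make a dimer. That is when you need solution X-ray scattering. Here, hairpins would produce stubby particles of roughly 10 nm, and yours are uniformly twice that.

Go ahead and draw the extended dimer, citing the microscopy for length and MALS for chain number.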